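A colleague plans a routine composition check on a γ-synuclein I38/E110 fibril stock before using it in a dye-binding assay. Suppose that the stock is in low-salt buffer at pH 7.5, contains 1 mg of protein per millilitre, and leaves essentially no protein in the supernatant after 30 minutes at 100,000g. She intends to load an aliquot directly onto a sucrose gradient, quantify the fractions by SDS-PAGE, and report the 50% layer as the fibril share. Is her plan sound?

Her plan is sound. Direct loading gives a misleading answer when a sample contains oligomers that remain suspended in a short buffer spin but travel to the fibril position in sucrose. This happens in whole I38/E110 reactions shaken at pH 7.5 in low salt, where approximately a third of the protein fails to pellet. Such reactions need pelleting first, followed by a gradient of the supernatant.

Her stock, however, leaves essentially nothing behind at 100,000g. It has no appreciable suspended pool to swell the fibril band, and a gradient of its supernatant would amount to running buffer. She can follow the usual procedure.

1. Mix the stock gently so that the aliquot is representative, and retain a sample to establish how much protein is being loaded.
2. Prepare three matching step gradients spanning 10–50% (w/v) sucrose. Apply the stock to one, fresh monomer to another, and an established fibril preparation to the third.
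3. Centrifuge them together at 113,000g for 4 hours.
4. Collect every layer, taking care to recover material from the bottom of the tube. The references should place monomer at no more than 10% sucrose and fibrils at 50%. Any small oligomers would appear at 20–30%.
5. Solubilize the fractions fully and quantify them by SDS-PAGE within the linear range of the stain. Correct for fraction volumes and compare the total with the input, so that losses do not distort the percentages.
6. Divide the protein in the 50% layer by the total recovered.

As with any sedimentation result, that figure groups fibrils with any other large aggregates, which is reasonable for a routine check of a fibril stock. She should load the aliquot directly and report the bottom layer as planned.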